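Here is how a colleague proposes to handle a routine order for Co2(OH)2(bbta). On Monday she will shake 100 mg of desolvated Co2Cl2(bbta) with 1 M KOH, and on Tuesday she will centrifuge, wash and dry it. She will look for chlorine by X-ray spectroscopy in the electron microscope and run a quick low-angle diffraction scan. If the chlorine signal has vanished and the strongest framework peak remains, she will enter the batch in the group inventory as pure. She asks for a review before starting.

The main change I recommend is to replace the KOH. With this framework it can give significant Co(OH)2 as a second solid. Her tests would accept that mixture, since the desired framework forms anyway and a low-angle scan can stop short of the impurity's reflections. The case against KOH comes from a small body of powder patterns, and experience differs by laboratory, so she should judge her own product and not condemn older stock unseen.

Aqueous ammonia takes out essentially all the chloride while largely avoiding Co(OH)2. The revised procedure needs about a week:

1. Cover the 100 mg of precursor with 100 mL of 1 M aqueous ammonia for 24 hours at room temperature.
2. Filter and repeat with fresh solution until three soaks are complete.
3. Filter, then leave the solid in room-temperature water for three days. Renew the water daily until the supernatant stops testing basic on pH paper.
4. Filter, rinse with methanol, and hold the yellow-orange solid at 160 °C under vacuum for 12 hours.
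5. Transfer it to storage under nitrogen.

Her characterization also needs to change. She should collect a full powder pattern, on a setup that suppresses cobalt fluorescence, and compare it with a Co(OH)2 reference. A laboratory instrument may overlook a small amount, so the inventory entry should state which instrument was used. She should also request bulk chlorine analysis, because the microscope is not sensitive enough to measure the expected residue. To see what KOH does in our lab, she can split a small extra portion of well-washed precursor between the two bases, work both up the same way, and overlay the patterns.

She should fill the order by the ammonia route, expecting a crystalline solid with chlorine below 0.01% and a BET area near 1500 m²/g. With that chlorine result and no visible Co(OH)2 reflections, she can enter the batch in the inventory.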